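It is tempting to conclude that host transfer RNA rises only when herpes simplex copies its genome, since polymerase drugs and polymerase deletion each stop the rise. Yet another non-replicating mutant still triggers it. The agreeing treatments may mislead because they all deplete viral RNA.

Two stains for DNA damage can also mislead in unison. In some resting repair mutants, their spots clear although the chromosomes remain broken, possibly through a failure of the signalling that both report. In both examples, the revealing test is one built differently.

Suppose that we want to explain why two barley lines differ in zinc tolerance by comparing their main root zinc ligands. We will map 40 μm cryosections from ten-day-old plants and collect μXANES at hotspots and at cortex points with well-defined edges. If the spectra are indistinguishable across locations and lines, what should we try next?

Every one of those readings needs concentrated metal. Hotspots and readable cortex are linked like the two stains, and adding similar points would be like trying yet another polymerase drug. We could dismiss a real difference lying in weakly loaded tissue. Whether barley has one is unknown, so we need a measurement that counts zinc regardless of local brightness.

Clean cortex points may themselves be fairly zinc-rich. Do not take their match to hotspots as evidence about the dilute pool; compare hotspots with bulk, as follows.

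1. Mark each point on the map's intensity histogram, allowing for thickness.
2. Collect bulk XANES from matched roots of both lines, without thawing.
3. Fit all spectra with one set of standards and one energy calibration.
4. Try to reproduce each bulk spectrum from that line's microbeam spectra. A mismatch suggests overlooked zinc or a preparation artifact.
5. Use the bulk fits to decide whether the lines differ overall.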